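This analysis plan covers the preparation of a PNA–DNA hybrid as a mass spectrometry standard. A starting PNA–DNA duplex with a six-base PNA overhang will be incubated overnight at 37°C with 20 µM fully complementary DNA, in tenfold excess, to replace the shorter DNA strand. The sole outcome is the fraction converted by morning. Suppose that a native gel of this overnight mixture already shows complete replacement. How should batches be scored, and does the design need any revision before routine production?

Score conversion from each morning's gel, dividing the PNA in the product band by the total in the product and starting bands, with both duplexes run as markers. Overhang length would matter if a dilute reaction had to be read quickly, since DNA invasion of PNA–DNA duplexes at 37°C can keep accelerating out to ten bases. Here concentrated DNA has all night, and the gel shows that it finishes. A longer overhang would add no product. We will keep six bases and purify each fully converted batch as usual.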